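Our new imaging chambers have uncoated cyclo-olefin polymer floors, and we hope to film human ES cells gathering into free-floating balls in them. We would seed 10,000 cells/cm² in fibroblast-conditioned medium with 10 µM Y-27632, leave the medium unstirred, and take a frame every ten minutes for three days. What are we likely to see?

You are counting on a bare material to repel cells in a complex medium. Surfaces pick up proteins from such liquids, and drugs can alter how cells respond to them, so being uncoated guarantees little. Your medium probably contains attachment factors, while your inhibitor blocks ROCK and weakens the myosin II-dependent junctions that would hold a ball together. You might film three days without aggregation and decide that the chambers harm the cells.

On untreated polystyrene, this very medium, dose and density make human ES cells attach and self-renew mostly as individuals. The attachment mechanism is unresolved and the surface matters, so I can only suspect the same of your polymer.

Before booking the long recording, seed one chamber alongside an untreated polystyrene dish. On days two and three, rock both gently and look for compact, separate cells that stay put. If the chamber has them, switch to unconditioned medium without inhibitor and seed far more densely. Scale by area from the embryoid body recipe of about ten million cells per 10 cm dish, and confirm that balls form before filming.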